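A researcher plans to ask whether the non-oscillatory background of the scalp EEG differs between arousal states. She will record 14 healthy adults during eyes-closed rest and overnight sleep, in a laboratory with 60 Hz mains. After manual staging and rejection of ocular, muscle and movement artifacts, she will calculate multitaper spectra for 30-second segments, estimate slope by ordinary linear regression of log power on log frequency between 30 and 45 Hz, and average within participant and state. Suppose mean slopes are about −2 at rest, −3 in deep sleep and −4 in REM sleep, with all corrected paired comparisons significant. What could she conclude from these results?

A straight-line fit assumes a spectrum that approximates a power law without substantial peaks. That often fails in sleep EEG, where slow waves, alpha and spindles change with state. Her 30 to 45 Hz window, though, lies above those rhythms and most beta activity, and well below 60 Hz mains, even with ordinary multitaper smoothing. Shifting the slope by one unit requires a 50% change in power at one end relative to the other. Residual peaks are unlikely to do that consistently across participants here.

Interpreting slopes as neural activity also draws on intracranial recordings, where muscle contributes little. At the scalp, tonic muscle activity can survive rejection and flatten the waking spectrum. To turn −4 into −2, a flat contaminant would need roughly twice the neural power at 45 Hz. That can happen near tense muscles, but it is less likely to explain the whole pattern with relaxed, eyes-closed participants, explicit muscle rejection and a band where cortical signal remains appreciable. It may enlarge the differences, which she can gauge from central channels. Instrument noise would tend to flatten the weakest spectra, working against the steep REM result.

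She can conclude that the non-oscillatory scalp background, measured as the 30 to 45 Hz slope, differs between arousal states, being flattest at rest, steeper in deep sleep and steepest in REM. It thus separates REM from waking at the group level despite their superficially similar traces. A shift towards cortical inhibition is a possible explanation, but these slopes alone do not establish the mechanism.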